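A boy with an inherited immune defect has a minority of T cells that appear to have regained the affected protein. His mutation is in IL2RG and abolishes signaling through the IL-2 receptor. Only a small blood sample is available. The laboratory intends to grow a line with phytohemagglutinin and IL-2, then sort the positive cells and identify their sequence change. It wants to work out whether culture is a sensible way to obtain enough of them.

A cultured line is the sum of what each starting population produces. From N T cells with revertant fraction f, the culture yields NfR revertants and N(1 − f)D deficient cells, where R and D are their net fold expansions. The revertant share is therefore fR / (fR + (1 − f)D), which rises whenever R exceeds D.

That share collapses when deficient cells grow and revertants do not. This can happen in LFA-1 deficiency, where deficient cells respond well to mitogens and rare memory revertants may not divide.

Here, however, the defective gene encodes the common gamma chain, which cells need to respond to the IL-2 in the medium. Deficient cells cannot use the growth factor, so they are in no position to overgrow the repaired cells. Revertants should persist or become enriched.

Grow the line as intended. Stimulate with phytohemagglutinin, maintain in IL-2, sort the cells expressing the common gamma chain, and sequence IL2RG against the known mutation. Report any percentage measured at harvest as a property of the line, since this culture favors repaired cells.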